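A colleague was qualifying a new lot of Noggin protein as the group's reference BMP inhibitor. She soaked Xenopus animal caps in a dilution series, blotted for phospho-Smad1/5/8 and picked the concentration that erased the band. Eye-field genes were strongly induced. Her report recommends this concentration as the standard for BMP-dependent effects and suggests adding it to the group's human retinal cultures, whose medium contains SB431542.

The report needs a phospho-Smad2 measurement before approval. Noggin can suppress Activin/Nodal signaling in caps too, and blocking both pathways favors retina. Substituting truncated type II BMP receptor would not settle the matter, because it can suppress Smad2 while much BMP activity remains.

She should repeat the work as follows.

1. Extend the dilutions downward and include untreated caps, ideally from three clutches.

2. Prepare lysates with phosphatase inhibitors and run 20–75 µg per lane. If phospho-Smad2 remains faint, give a parallel series, controls included, about 50 pg of Smad2 RNA per cell. Verify that this alone causes neither elongation nor eye-field expression.

3. Use 100 µM SB431542 to show what Smad2 inhibition looks like. Avoid 200 µM, which also affects BMP signaling.

4. Probe stage 15 samples for both phospho-Smads, their totals and a loading control. Express each phospho-Smad/loading ratio as a fraction of the untreated ratio, checking that totals are unchanged.

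5. Look for falling epidermal keratin. A drop in brachyury, if controls express it, points toward Smad2 inhibition.

6. Adopt the most effective concentration that leaves phospho-Smad2 within the untreated spread. This decision matters most, and residual phospho-Smad1/5/8 is acceptable. If nothing passes, choose another reagent or label this one a dual inhibitor.

7. Repeat both readouts with 10–20 µM dorsomorphin. It can reduce Smad2 activity at 30 µM and kills cells at 40 µM.

8. Compare untreated, Noggin, SB431542 and combined groups. If SB431542 adds nothing, see whether Noggin has already silenced Smad2.

The human proposal needs its own test. Continuous Noggin plus SB431542 can repress eye-field genes in adherent human embryonic stem cells, and even early SB431542 exposure can hurt. She should assess those genes and retina formation with and without SB431542. The human evidence is narrow, and findings in this field differ among laboratories, so both uses need local confirmation.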